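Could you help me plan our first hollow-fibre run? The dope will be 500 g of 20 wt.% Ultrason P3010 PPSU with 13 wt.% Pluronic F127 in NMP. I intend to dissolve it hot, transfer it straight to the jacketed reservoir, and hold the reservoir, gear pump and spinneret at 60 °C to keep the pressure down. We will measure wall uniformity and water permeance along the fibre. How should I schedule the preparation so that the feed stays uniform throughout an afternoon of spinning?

Plan on a freezer step and an unheated feed line. Your dope demixes on heating and is two-phase from room temperature to about 200 °C, so a reservoir at 60 °C would deliver a turbid mixture however long you stirred it. Chilling it and bringing it back to room temperature clears it.

1. Dissolve the polymers in NMP at 120 °C for 5 hours, stirring at 800 rpm.
2. Degas at 60 °C for 12 hours, then cool to room temperature. Expect a cloudy dope, and keep it. All heating must be over at this point.
3. Seal the vessel and chill it to about −16 °C. Overnight is a first estimate, and a large batch takes longer to cool through.
4. Let it return to 20–25 °C without heating. Keep the lid on so that water cannot condense into it. If it is still hazy, try a longer chill.
5. Confirm that it is clear, load it gently to avoid trapping air, and spin promptly with the reservoir, pump and spinneret at room temperature. Do not warm it to release bubbles. If the pressure is too high, reduce the feed rate.

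The clear state may be temporary, and your dope has to wait in the reservoir for hours. Before the run, take two sealed vials from a small batch. Leave one at room temperature, chill and return the other, and follow their turbidity for several days. If only the chilled one clears, the time before any haze returns is your guide to the working window. If both clear, resting is enough. If neither does, check for water or try about 7 wt.% additive, which needs no chill.

This treatment is for getting a clear feed, and it is not known to improve the finished membrane. Schedule the chill to end in time for an unheated return, and spin that day with the jackets off.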